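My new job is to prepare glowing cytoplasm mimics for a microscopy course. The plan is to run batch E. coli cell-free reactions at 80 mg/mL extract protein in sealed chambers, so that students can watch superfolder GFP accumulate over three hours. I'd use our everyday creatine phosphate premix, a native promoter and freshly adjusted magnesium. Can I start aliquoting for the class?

The density was picked for realism, while the premix was inherited from much thinner reactions. Recipes are only known to be good near the conditions where they were tuned, and a large change in one component can shift what is needed of another.

With this extract, what shifts is the requirement for nucleoside triphosphates (NTPs), for reasons still unclear. I could get about a fifth of our normal GFP against a stronger background glow. The students might see little change and decide that dense cytoplasm barely works.

So I'll run a pilot first. Concentrated extract does best with two to three times the usual NTPs, even though high levels suppress our everyday reactions. I'll compare 1×, 2× and 3× at 80 and 15 mg/mL, taking 1× as 1 mM each of ATP and GTP with 0.67 mM each of CTP and UTP. I'll measure GFP bands from unboiled samples on a gel, retune magnesium at the best dose, and aliquot that version.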